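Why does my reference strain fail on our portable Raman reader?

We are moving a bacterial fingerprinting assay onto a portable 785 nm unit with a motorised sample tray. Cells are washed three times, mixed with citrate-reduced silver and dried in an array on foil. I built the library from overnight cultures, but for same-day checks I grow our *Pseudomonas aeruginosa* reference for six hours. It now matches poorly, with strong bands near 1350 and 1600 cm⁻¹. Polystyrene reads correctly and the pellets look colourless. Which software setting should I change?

Your library and your checks use cultures of different ages, and both are dried with the silver. Drying kills most of the cells and appears to release whatever they held at harvest. Washing only clears the medium, so pyocyanin, although normally secreted, can dominate the spectrum of a clean pellet. It may do so in late exponential phase yet be insignificant overnight, when the broth is blue-green. Loosening the match threshold would just hide this difference.

1. Start cultures at OD 0.15 and harvest at about 3, 6 and 24 hours.
2. Adjust each harvest to OD 0.3 and confirm by plating. Crowding can change the pattern, probably through competition for silver sites, which normalisation cannot undo.
3. Wash the cells from 1 mL three times in water, mix with 80 µL of colloid and dry 10 µL drops on foil for a fixed time between 90 and 180 minutes.
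4. Aim at the dried ring, using a spot around 60 µm wide or averaging many positions.
5. Compare whole spectra with standards on your own colloid. Pyocyanin is usually quoted near 1350, 1560 and 1600 cm⁻¹, while guanine-, adenine- and uracil-related bands lie near 663, 735 and 799 cm⁻¹.
6. Measure blank colloid, sterile medium and the filtered last wash. Also test supernatant from cells mixed with colloid but never dried. Bands found only with dried cells support release during drying.
7. Run triplicates on three separate days, choose a harvest time that reproducibly shows useful features, and rebuild the library at that time. Use it for every check too.

The evidence for this behaviour is limited, and the pigment's origin inside the cells is inferred. Some isolates give nucleobase bands instead, so let your own time course set the schedule, and repeat it if the medium or inoculum changes.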